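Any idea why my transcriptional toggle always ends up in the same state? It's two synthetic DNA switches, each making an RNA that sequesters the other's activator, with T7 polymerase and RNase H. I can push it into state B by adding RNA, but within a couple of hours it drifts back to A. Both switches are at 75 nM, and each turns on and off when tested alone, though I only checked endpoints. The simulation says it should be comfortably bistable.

Most likely the two arms are unequal, so B can't make enough RNA to keep A off. Your added RNA holds the state only until RNase H clears it. Equal DNA concentrations needn't give equal transcription rates, and endpoints hide the difference.

These are the causes I'd consider, taking state A to mean that switch A is on:

1. A transcribes faster than B. Measure initial RNA production from each switch alone without RNase H, using calibrated reporters or a gel time course. Then adjust the templates to match the rates, perhaps starting with 50 nM A and 100 nM B, keeping each activator's excess over its template constant.
2. The inhibition thresholds differ. Free activator soaks up RNA before the switch responds, so excess A activator makes A hard to silence. Titrate purified inhibitor into each switch without enzymes, following activator binding by native gel or fluorescence. Lower A's activator or raise B's to compensate. If inhibition is slow, check for a folded RNA or buried toehold.
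3. RNase H clears B's RNA too quickly. Give each inhibited switch RNase H alone and time its recovery. If A recovers much sooner, try half and a quarter of your usual amount.
4. The reaction is ageing. Falling polymerase activity and accumulating RNA fragments can eliminate bistability within hours. Push separate reactions into B at the start and after two hours. If the later one reverts sooner, try fresh DTT, pyrophosphatase and an enzyme top-up.

The quickest practical test is to hold B at 75 nM and run A at 75, 50, 35 and 20 nM, starting each mixture in both states. You want a ratio where both persist well after the added RNA should have gone.

If it jumps straight from always A to always B, try finer steps, then raise both activator excesses to sharpen the thresholds. Refit the simulation with your measured rates, including RNase H saturation, before redesigning the weaker switch. If you do redesign it, check that its activator completes the template strand, since a promoter nicked at -12 is slower with the nick on the non-template strand.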